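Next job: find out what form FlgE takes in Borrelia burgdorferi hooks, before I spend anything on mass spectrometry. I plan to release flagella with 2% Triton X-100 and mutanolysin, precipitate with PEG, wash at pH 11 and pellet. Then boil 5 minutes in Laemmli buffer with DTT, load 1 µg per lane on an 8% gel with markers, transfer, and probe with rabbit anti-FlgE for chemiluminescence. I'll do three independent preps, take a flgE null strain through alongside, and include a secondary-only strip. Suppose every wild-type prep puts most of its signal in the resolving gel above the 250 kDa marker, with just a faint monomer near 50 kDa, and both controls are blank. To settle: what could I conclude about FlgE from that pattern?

Boiling in SDS separates noncovalently associated subunits, and DTT breaks disulfides, so an ordinary hook should run as FlgE monomer near 50 kDa. The blank null strain and secondary-only strip establish that the slow material contains FlgE.

Could boiling itself create it? Heat aggregation in SDS mainly affects very hydrophobic, multipass membrane proteins, and tends to leave smears or material stuck in the well. FlgE is an exported protein without membrane-spanning segments, and hooks such as Salmonella's dissociate under this treatment. At 1 µg per lane, SDS is in vast excess, and the signal enters the resolving gel. Five minutes of boiling is not a credible cause.

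I could conclude that most detectable FlgE in these hooks is in a high molecular weight complex resistant to heat, SDS and reduction, strongly suggesting covalent, non-disulfide cross-linking. The blot would not give the subunit count, bond chemistry or any partners. That would justify cutting out the band for mass spectrometry.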